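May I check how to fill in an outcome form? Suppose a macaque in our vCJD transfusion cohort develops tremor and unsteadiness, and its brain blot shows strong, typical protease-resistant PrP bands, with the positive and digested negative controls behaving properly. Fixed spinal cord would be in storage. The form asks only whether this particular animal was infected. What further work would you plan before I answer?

Enter the animal as infected, with no further testing. Characteristic protease-resistant PrP in the brain of a neurologically ill recipient, on a properly controlled blot, answers the question on your form.

The weakness of blots in vCJD transfusion work lies in their negative results. Across mice and macaques, over half of sick recipients show no band in brain or spleen, and at least some of those still carry prions. Before calling such an animal negative, you would need its clinical history, cord immunohistochemistry, and blinded brain and cord histology against equally old controls given uninfected blood. You would need the same to calculate an attack rate for the whole cohort.

Your animal would have a clear band, however, and nothing found in its cord could reverse that diagnosis. A bioassay would use more animals without changing your answer.

Verify the sample identity as you normally would, attach the blot image with its control lanes, and note the clinical signs. Leave the cord in storage and sign off the case as positive.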